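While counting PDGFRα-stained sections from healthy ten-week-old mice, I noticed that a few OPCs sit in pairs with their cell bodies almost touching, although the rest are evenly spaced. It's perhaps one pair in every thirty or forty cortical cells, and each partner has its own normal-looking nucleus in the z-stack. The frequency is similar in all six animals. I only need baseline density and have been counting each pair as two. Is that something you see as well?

Yes, occasional pairs are a normal, well-described feature of healthy adult cortex, and you're right to count each as two. They are most likely sister cells from a recent division. OPCs keep dividing throughout adulthood, and the daughters sit side by side for days before moving apart into their own territories. One pair in thirty or forty cells is plausible at ten weeks, and the similar frequency across all six mice fits ordinary turnover.

You've already done the check that matters by finding two separate nuclei in the z-stack. To keep the counts consistent, write down a few rules:

- Count one cell for each nucleus surrounded by its own PDGFRα-positive cell body, however close its neighbor is.
- Apply your boundary rule to each nucleus separately, so one partner may fall inside the counting frame while the other is excluded.
- Resolve close pairs in individual optical planes, since maximum projections can merge them. If you automate the counting later, check that the software splits them too.

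Baseline density needs no extra staining or correction, so carry on as you are and report one average per animal for each region.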